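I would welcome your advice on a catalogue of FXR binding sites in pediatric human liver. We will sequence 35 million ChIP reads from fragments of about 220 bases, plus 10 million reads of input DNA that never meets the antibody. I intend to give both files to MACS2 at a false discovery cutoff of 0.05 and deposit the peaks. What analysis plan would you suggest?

Your input file could lengthen that catalogue. In one human liver FXR dataset, supplying input multiplies MACS2's peaks about eightfold at your cutoff, though how commonly this happens is unsettled.

Run with and without `-c`, using `--nomodel --extsize 220 -q 0.05` for both, and remove blacklisted artifact regions. Scan the peaks gained with input, and matched random regions, for the FXR motif. Keep the input if gains are few or clearly motif-enriched. If they are mostly flat and motif-poor, first try a better input. Deposit that version if it retains established targets and improves on this inspection.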